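A measure that responds to two things can rank groups by the wrong one. Mice with compressed spinal cords are often judged by their stride, yet the more capable group can take shorter steps, probably because it is guarding against pain. Swimming, which takes weight off the paws, helps separate weakness from soreness. Whenever there are two routes to one reading, we need an observation on which they differ.

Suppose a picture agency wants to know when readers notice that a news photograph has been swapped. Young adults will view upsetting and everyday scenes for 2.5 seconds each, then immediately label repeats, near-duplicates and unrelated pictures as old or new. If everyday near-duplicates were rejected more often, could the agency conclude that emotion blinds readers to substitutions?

Rejections, like short strides, have two sources. Detecting the swap is the one of interest, while failing to recall the first picture intrudes as pain does. If everyday scenes are harder to call back, their score is inflated, and the agency could mistake forgetfulness for vigilance.

The conclusion therefore wouldn't follow. A reader says "new" both on spotting a difference and on having nothing in mind to compare. Here no second task is needed, only a third answer, "similar", for pictures resembling one seen earlier. Scoring that answer can favour emotional scenes even when scoring "new" favours neutral ones. Include unrelated pictures of both kinds, and compare categories on the rate of "similar" answers to near-duplicates, less the rate to unrelated pictures.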